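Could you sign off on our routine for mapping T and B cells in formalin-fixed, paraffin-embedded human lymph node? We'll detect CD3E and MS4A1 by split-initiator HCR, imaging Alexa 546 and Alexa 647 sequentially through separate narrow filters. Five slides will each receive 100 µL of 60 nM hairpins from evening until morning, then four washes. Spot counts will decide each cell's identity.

Bleed-through is what people usually query, but your well-separated dyes and sequential imaging deal with it. The step I'd pause over is leaving far more signal-building reagent than the targets need in place for so long. The remainder isn't necessarily inert, and can give signal of its own, probably by attaching to the sample or building up without a cue.

With hairpins, that means possible CD3E spots on B cells and MS4A1 spots on T cells. Your map would show too many double positives and more mixing between zones than really exists.

Before committing the slides, settle the hairpin concentration, which is as open to tuning as the incubation time. Stay with overnight for brightness, but try 6 nM: 1 µL of each of the four 3 µM hairpins, separately heated and cooled, plus 496 µL of amplification buffer. This is reported to reduce stray amplification while leaving enough spots to identify cells. Because only one laboratory's optimization supports it, set it against 20 and 60 nM on adjacent sections, each with a no-probe control. Take the lowest that still detects follicular B cells and paracortical T cells, and confirm that the markers rarely coincide.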